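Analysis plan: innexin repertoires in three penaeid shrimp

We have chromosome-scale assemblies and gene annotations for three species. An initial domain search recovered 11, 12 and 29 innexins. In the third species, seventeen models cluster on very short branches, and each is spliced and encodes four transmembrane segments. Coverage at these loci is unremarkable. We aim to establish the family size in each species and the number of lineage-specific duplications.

No model will be counted as a host paralog until its surroundings have been examined. Large endogenous DNA viruses can carry spliced innexins, which annotation software records once per insertion. Neither gene quality nor normal coverage distinguishes these from shrimp genes.

Defining the repeated unit. We will compare all loci with available endogenous virus and repeat sequences and align their flanks with one another. Shared neighboring genes will prompt reconstruction and will not be assumed to indicate haplotypes. We will build a consensus from genomic BLASTN hits and lengthen it stepwise until both termini appear, allowing several hundred kilobases and aiming for three loci at every position. Contigs will not be prefiltered for viral resemblance, which could discard host-like segments.

Establishing its identity. Annotation will allow for introns. Searches for viral polymerase, capsid and envelope proteins will include profiles, because identity can fall below 30%.

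Primary comparison. We will map the consensus back using a threshold drawn from the observed identity distribution. Element number will equal summed nonoverlapping match length divided by consensus length. We will cross-check it against the element-host junction count divided by two, including junctions in telomeric repeats. An estimate near seventeen would suggest that the cluster reflects element copy number. Final assignment will require each gene's coordinates to fall within an element.

Reporting. Models will be classed as virus-borne, host or unresolved. Virus-borne models will be excluded from duplication and loss counts. All three species will receive the same screen, since relatives can carry very different amounts of one virus. Loci in ordinary host sequence will then be assessed for allelism and duplication, with gene conversion considered.

Limitations. Degraded insertions may not be recoverable. Evidence for this kind of inflation is narrow, so we will let the locus assignments determine whether it occurs here.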